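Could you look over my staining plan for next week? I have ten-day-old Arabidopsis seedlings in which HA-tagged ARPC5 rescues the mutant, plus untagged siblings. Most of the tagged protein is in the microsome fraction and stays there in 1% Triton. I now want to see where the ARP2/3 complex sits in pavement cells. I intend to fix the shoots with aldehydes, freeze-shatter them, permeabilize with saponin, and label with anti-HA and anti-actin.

The main change I would make is to add MBS crosslinking ahead of and during fixation. Despite your fractionation result, aldehydes alone may let the complex leach out during staining. Nothing establishes that saponin prevents this, whereas dilute Triton works after MBS.

1. Mix 100 mM PIPES, 10 mM EGTA, 4 mM MgCl₂ and 0.05% Triton at pH 6.9. Leave out Tris, glycine and thiols.
2. Give the shoots 20 minutes at room temperature in this buffer plus 400 µM MBS, newly diluted from dry DMSO.
3. Follow with an hour in the buffer plus 200 µM MBS, 2% fresh formaldehyde and 0.5% glutaraldehyde.
4. Rinse twice for 10 minutes in buffer, freeze-shatter, and permeabilize for an hour in PBS with 0.1% Triton.
5. Rinse twice for five minutes in PBS with 0.05% Triton and 50 mM glycine, then add your primaries in that solution overnight at 4°C.

Look for grainy staining, brighter puncta and a nuclear pool in cells where actin labels. The benefit has only been described qualitatively, so image an MBS-free batch and your untagged siblings under the same conditions.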